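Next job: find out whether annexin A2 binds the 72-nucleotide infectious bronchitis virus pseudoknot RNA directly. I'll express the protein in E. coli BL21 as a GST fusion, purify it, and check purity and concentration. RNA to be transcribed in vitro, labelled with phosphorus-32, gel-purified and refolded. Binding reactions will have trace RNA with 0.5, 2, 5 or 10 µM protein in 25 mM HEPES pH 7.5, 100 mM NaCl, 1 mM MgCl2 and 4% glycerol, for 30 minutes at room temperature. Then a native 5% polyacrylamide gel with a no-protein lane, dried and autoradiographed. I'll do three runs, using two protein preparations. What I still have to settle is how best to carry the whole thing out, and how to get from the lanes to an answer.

Run it as planned, and read a reproducible, slower band that grows with protein concentration as free RNA falls as evidence of direct binding.

Refold the RNA by heating briefly, adding magnesium and cooling slowly, and confirm that it runs as one main band. Spin the protein to remove aggregates, use RNase-free reagents, and match storage buffer across reactions. Pre-run the gel and run it cold in Tris-borate with 1 mM MgCl2 and no EDTA to preserve the fold.

Could the GST tag cause the shift at 10 µM? That is unlikely. GST is slightly acidic at pH 7.5 and has no RNA-binding domain, and 100 mM salt further weakens incidental electrostatic contacts. It would need micromolar affinity to shift much of the probe, so there is no need to cleave it off. A spare lane of 10 µM GST will document the point and should look like the no-protein lane.

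Using unsaturated exposures, subtract background and calculate bound/(bound + free) for each lane. Material stuck in the wells does not count as a defined complex, and faster smears indicate degradation. Plot fraction bound against protein concentration for all three runs, checking that the two preparations agree. With trace RNA, half-maximal binding gives an apparent Kd, though only a rough one from four points. If 0.5 µM already saturates, titrate lower. No shift means no gel-stable binding up to 10 µM under these conditions.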